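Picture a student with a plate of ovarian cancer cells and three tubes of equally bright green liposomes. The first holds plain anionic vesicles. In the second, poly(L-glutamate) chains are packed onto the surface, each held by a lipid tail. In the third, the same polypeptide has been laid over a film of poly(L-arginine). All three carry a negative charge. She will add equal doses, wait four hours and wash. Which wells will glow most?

You might expect both coatings to win. But if plain vesicles score one, expect about ten for the layered tube and a tenth for the tethered one. We think reclining chains offer many contacts, while crowded upright chains obstruct binding that would otherwise happen. Those numbers reflect only one ovarian line, and tethering hyaluronan can actually increase uptake by CD44-rich liver cancer cells. So whenever you change polymer, attachment or cells, include plain vesicles. Stay below saturation, subtract the cells' own glow, and divide coated by plain. Below one, your coating is hindering association.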